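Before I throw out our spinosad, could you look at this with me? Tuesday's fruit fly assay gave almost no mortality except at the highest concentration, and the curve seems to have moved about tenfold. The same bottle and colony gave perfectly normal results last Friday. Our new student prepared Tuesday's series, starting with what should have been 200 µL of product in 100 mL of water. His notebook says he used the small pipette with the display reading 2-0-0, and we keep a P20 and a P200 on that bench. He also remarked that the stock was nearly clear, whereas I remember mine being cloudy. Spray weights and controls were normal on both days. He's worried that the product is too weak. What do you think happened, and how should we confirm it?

Keep the spinosad. He almost certainly used the P20, on which 2-0-0 means 20.0 µL, whereas the same digits on a P200 mean 200 µL. That would make every dilution ten times too weak, explaining both the shift and the nearly clear stock. A bottle that worked on Friday is very unlikely to lose 90% of its activity by Tuesday.

Ask him to show you which pipette he used, set it as before and weigh the water it delivers. You'll see about 20 mg or 200 mg. Then shake the product well and make stocks with 20 and 200 µL per 100 mL, and ask which resembles his. Replotting Tuesday's results at a tenth of the intended concentrations should also put them close to Friday's curve.

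If he really delivered 200 µL, the next suspect is an unshaken bottle, since spinosad suspensions settle, followed by viscous product not filling the tip. Thorough shaking and weighing the product deal with both.

Have him repeat the assay with fresh stock alongside a series of yours, and only try a new bottle if both come out weak. Record Tuesday's run as a suspected dilution error, label the pipettes prominently and add the pipette size and expected cloudiness to the protocol. Do tell him that this is a common slip, and that his careful notes made it traceable.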